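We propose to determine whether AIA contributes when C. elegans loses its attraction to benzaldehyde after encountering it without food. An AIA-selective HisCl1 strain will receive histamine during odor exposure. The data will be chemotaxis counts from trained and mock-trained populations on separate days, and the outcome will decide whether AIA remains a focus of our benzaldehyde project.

We will verify silencing and compare a broader driver before ruling AIA out. In aversive butanone learning, restricted HisCl1 lines can learn normally while a gcy-28d line barely learns until its channel is knocked down in AIA. That advantage is not established for benzaldehyde, so both kinds of line will be tested.

1. We will measure reversals in the selective strain with and without histamine. AIA inactivation increases reversals, so a rise suggests a working channel without proving complete silencing. If the strain barely responds, we will try stronger expression first.
2. We will obtain a gcy-28d::HisCl1 line with coexpressed GFP and record the cells it labels.
3. Both strains will undergo benzaldehyde conditioning without food, with and without 10 mM histamine, alongside matching no-odor groups. They will then be washed and tested on histamine-free plates.
4. The chemotaxis index will be the odor count minus the control count, divided by all worms scored. Learning will be the mock-trained index minus the trained index, calculated for each day.
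5. A strain will qualify for interpretation only if it learns normally without histamine and retains normal attraction after histamine alone.
6. If only the broad line is impaired, we will subtract AIA by injecting equal concentrations of sense and antisense HisCl1 plasmids under the long ins-1 promoter. A parallel knockdown of GFP will check for spread among the clearly labeled cells.

A controlled defect in the selective strain will be enough to retain AIA. So will a broad-line defect that AIA knockdown reverses. If that defect persists despite effective knockdown, we will investigate the other labeled neurons. If both strains learn normally despite evidence of silencing, we will report no detected effect and give other candidates priority.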